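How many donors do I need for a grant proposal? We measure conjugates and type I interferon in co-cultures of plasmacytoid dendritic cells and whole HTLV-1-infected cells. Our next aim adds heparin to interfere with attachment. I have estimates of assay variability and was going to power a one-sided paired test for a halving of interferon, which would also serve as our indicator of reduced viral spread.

**Best answer:** Your test probably points the wrong way. Heparin can raise contacts and interferon here, apparently by bridging cells to the surface matrix that shelters the virions.

The evidence supports no dependable fold change, so pilot several doses and plan a two-sided test. For 80% power at 5% significance, start from n ≈ 7.85 × (s/d)² + 2 donors, where s is the standard deviation of within-donor log(heparin/control) ratios and d is the smallest worthwhile log ratio. Budget separately for conjugates and reporter-cell transmission, since spread may stay level while sensing climbs.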